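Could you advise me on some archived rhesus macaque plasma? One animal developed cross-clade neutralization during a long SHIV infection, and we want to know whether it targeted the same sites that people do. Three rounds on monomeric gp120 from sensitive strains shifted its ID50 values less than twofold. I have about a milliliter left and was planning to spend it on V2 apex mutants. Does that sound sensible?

Reserve some for the V3-glycan site. In humans, something like half of broad N332-dependent responses can survive gp120 adsorption, so your result leaves it open.

First, choose at least four pseudoviruses that this animal neutralizes, preferably from several subtypes. Next, titrate the plasma against each parent and its single and double N332-supersite glycan knockouts, since neighboring glycans can mask a single loss. Treat repeated titer reductions as N332 dependence despite the poor depletion.

Human findings are inconsistent and may not carry over to macaques, so check whether adsorption and knockouts agree across your animals.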